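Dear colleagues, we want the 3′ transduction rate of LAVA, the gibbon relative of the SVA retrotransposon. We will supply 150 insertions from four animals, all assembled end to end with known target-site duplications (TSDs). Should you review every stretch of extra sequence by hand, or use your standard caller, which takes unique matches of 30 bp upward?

Uncertain boundaries often spoil such work, but yours are resolved. Our concern is a caller that rejects candidates unseen, since standards set by strong examples exclude weak but real ones. In electrophysiology, amplitude requirements suited to large cells would probably discard valid proton currents from tiny tumour-derived immune cells. Your equivalent would be brief transductions, and your rate would come out low.

We recommend review by hand. Human SVA transductions can be about 9 bp, often only the source's TSD, and longer ones can match sibling insertions. We only suspect this of LAVA, so we would test the caller's rejects. We would compare short segments with the bases just after candidate parents' tails, using unrelated flanks to gauge chance matches. For multiple hits, we would exclude probable copies bearing poly(A) tails or sharing an element's TSD pair. Confirmed rejects would show that the caller undercounts.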